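Can a mutant's previous meal change its apparent phenotype? A Bordetella strain left with one particular respiratory oxidase won't grow in defined broth straight from blood agar, but grows nearly normally after passage on a solid form of that broth. The mechanism is unknown. What looks like a gene's contribution can depend on conditions before the test.

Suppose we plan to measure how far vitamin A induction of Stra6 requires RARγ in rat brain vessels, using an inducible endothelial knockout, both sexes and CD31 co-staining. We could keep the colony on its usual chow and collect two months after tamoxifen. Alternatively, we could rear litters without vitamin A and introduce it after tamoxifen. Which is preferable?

The rearing diet is our blood agar, and the stain is our broth test. The likely error runs the other way, however, hiding a defect. In mice, chow-induced Stra6 outlasts deletion by weeks, probably because protein persists, and so imitates receptor independence. Rats may do the same. A brief change of food may not match the bacterium's single passage, because the liver stores vitamin A.

Choose the second design, which removes the receptor before the target is induced.

1. Pilot the mouse schedule in control rats, feeding vitamin A-free diet from embryonic day 14 and monitoring health.
2. Confirm that Stra6 is low, and that a week at 14,000 IU/kg restores it. Adjust either period if needed.
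3. Give depleted knockouts and Cre-negative littermates tamoxifen, and verify deletion.
4. A week later, refeed half of each genotype.
5. Subtract depleted from refed signal, and calculate dependence as 1 − (knockout induction / control induction).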